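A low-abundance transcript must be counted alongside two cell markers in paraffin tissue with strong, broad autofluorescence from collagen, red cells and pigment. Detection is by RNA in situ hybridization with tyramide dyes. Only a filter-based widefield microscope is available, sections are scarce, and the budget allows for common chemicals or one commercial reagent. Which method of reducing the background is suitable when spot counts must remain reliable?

I would photobleach with alkaline peroxide after hybridization and amplification, but before any HRP reagent or dye. In RNAscope, that is just after AMP3, when the assembled amplification trees survive well enough to give countable spots. Bleaching before hybridization impairs staining, probably by degrading RNA, while bleaching at the end risks the dyes. Other assays need their own validation.

1. Rinse in PBS, then lay the slides in fresh 4.5% hydrogen peroxide with 24 mM sodium hydroxide in PBS on a white lightbox for 30 minutes. Watch for lifting sections.
2. Rinse thoroughly in sterile deionized water and then wash buffer, since leftover bleach could impair HRP. Develop each channel as usual.
3. This may not be lossless, so validate it first on expendable, similarly fixed tissue. Compare treated and untreated neighbors using a low-copy positive control such as POLR2A, plus dapB. Aim for counts within about 10% in areas readable on both.
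4. Put the rare target in far red and the strongest marker in green, where background is worst. Treat all study slides identically.

If bleaching costs dots, shorten it rather than moving it earlier. Failing that, try light alone after dewaxing, in RNase-free PBS under a bright white LED at about 4°C overnight or up to 48 hours. Or buy one quencher to apply after staining. TrueVIEW is better when collagen and red cells dominate, and TrueBlack when lipofuscin does. All of these can cost signal, so they need the same validation. Avoid Sudan Black B, which adds far-red background.

If you have a spare filter channel, image it too, and exclude objects that also glow there.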